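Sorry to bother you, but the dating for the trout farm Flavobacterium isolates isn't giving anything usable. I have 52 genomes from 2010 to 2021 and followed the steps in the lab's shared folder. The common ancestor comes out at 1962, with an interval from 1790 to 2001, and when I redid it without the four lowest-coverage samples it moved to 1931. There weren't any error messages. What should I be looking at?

Most likely your data contain too little clock signal to date that ancestor. Eleven years of sampling is short for reaching back decades or centuries, and the software gives a date regardless. The move from 1962 to 1931 is small within that interval, so it doesn't implicate the four samples.

Start by opening the undated maximum likelihood tree in TempEst with the sampling dates, and look at the tree and its root-to-tip plot. I can't see your lab's protocol, but these are the causes I'd check, in order:

- You may be dating several distant lineages together. Long branches between tight clusters, or separate clouds on the plot, point to this. Run MLST and date each clonal complex separately, ideally with at least 15 to 20 genomes spread across the years.
- Recombination may be swamping the clock, especially in F. psychrophilum. If the protocol doesn't remove it, map each lineage to a close reference and run Gubbins on the whole-genome alignment, then rebuild the tree.
- A few dates or genomes may be wrong. These appear as isolated outliers. Check their records and look for mixed base calls or depth below about 20 to 30×.
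- There may simply be too few mutations. A flat scatter within one clean lineage suggests this, and older isolates or public genomes will help more than additional recent ones.

If you use a SNP-only alignment, also supply the constant-site counts or genome length, as your program requires. If it's BEAST, check in Tracer that effective sample sizes exceed 200 and two runs agree.

Then rerun your largest lineage with a strict clock, and repeat with the dates shuffled 20 times. The real rate's interval should lie clear of the shuffled ones. If it doesn't, use a published rate for your species with its uncertainty, stating that the date depends on it, or report the undated tree and SNP distances, which can still show whether a strain has persisted.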